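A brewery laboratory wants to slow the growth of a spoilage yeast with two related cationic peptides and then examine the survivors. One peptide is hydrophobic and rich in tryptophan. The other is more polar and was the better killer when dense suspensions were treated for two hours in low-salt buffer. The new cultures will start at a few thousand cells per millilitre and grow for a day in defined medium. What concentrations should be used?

Inhibitory concentration is roughly buffer killing concentration × salt penalty × assay discount. Fewer cells, longer exposure and an easier endpoint supply the discount. For a salt-tolerant peptide, probably the hydrophobic one, these factors can cancel. For a salt-sensitive analogue, their product can reach about thirty. No shared multiplier works, and the tolerant peptide's sublethal dose may lie below its buffer killing concentration.

This reasoning rests on limited Candida evidence. Measure each peptide's concentration for 90% metabolic inhibition under your final conditions, and start at one quarter to one half of it.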